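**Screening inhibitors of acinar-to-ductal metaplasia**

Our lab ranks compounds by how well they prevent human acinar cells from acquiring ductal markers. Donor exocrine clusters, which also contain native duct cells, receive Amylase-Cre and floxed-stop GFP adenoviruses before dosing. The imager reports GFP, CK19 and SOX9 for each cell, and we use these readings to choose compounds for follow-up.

Each GFP signal arises when an active amylase promoter makes enough Cre to remove the reporter's stop cassette. In a warm incubator, that promoter declines during virus delivery, leaving few traced cells and noisy rankings.

1. Suspend washed clusters in chilled, serum-free Advanced RPMI on isolation day, while amylase expression is high.
2. Add 100 infectious units of each virus per cell, because labelling requires both.
3. **Refrigerate overnight at 4°C.** This matters most, as it gives a long exposure while preserving acinar identity. Three hours is unreliable.
4. Wash and transfer to 37°C with 5% fetal bovine serum, since expression needs warmth.
5. Give all wells the same cold exposure and dosing schedule, so that handling cannot mimic a drug effect.
6. Verify acinar specificity early, because rewarmed cells resume losing amylase.
7. From the fifth warm day, compare the ductal-marker-positive share of GFP cells with vehicle. Unlabelled cells have mixed origins.

The procedure is not widely validated, so include a same-donor warm transduction to confirm the gain and reporter-only wells to expose leakage.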